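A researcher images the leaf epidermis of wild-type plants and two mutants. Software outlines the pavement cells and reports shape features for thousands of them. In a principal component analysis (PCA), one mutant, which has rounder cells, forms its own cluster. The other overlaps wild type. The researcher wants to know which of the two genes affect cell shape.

**1. What would be wrong with concluding straight away that only the first gene matters?**

That conclusion could dismiss a mutant with increased lobing. Software measures only what it segments successfully, and it may fail most often on large, highly lobed cells. A mutant rich in those cells then loses its most distinctive members, and the remainder resemble wild type. The rounder mutant demonstrates sensitivity in the opposite direction only. Extra cells and identical settings preserve the bias, and a constant correction cannot undo an error that varies with shape.

**2. How should the second mutant be examined?**

Lay the detected outlines over the raw images. Count the complete, in-focus cells missed or split in each genotype, noting their shapes.

Then take the essential step of sampling without the software. With genotypes concealed, draw a diagonal across every field and outline each complete, in-focus cell it touches in ImageJ. Use 60 to over 100 cells from 7 to over 20 plants per genotype in each of two or three replicates. Measure area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Lower ratios generally mean more lobing.

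Within each genotype, compare the two methods' distributions, especially at large areas and low circularities. Because a line hits big cells more often, also compare detected with missed cells inside the traced sample. Disagreement on cells measured both ways points to outlining differences.

**3. What can then be concluded?**

Estimate the difference from wild type by each method, treating plants as replicates. Automated values suffice if nearly all eligible cells are correctly outlined and the methods agree across all shapes. Otherwise, rely on the tracings and label automated lobe counts, widths and PCA as describing detected cells only. Claiming unchanged lobing requires a traced-sample confidence interval that excludes a meaningful effect.

Overlap alone does not indicate extra lobing. Support for the segmentation explanation is narrow, and PCA can hide modest shifts by itself, so these images must settle the question.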